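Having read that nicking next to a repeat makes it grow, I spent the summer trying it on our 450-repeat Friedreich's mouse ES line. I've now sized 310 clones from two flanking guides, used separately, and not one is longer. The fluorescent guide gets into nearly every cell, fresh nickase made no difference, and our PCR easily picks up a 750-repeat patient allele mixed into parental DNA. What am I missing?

My best bet is that you need a double-strand break. Nicks can expand the C9orf72 repeat but seem to do little to GAA, and zero in 310 puts your detectable expansions below about 1%. An adjacent wild-type Cas9 cut can add roughly 100 to 200 repeats in a few percent of clones, perhaps through misaligned copying during repair, while most keep their length. This may not hold in every lab, so first compare pools given nickase, wild-type Cas9 and mock treatment by long reads. That also catches small gains, since detecting 750 repeats doesn't mean you can distinguish 450 from 470.

Use that pilot to check your guides, because fluorescence shows uptake, but not cutting. Check both targets and PAMs against your actual allele, then sequence the wild-type Cas9 sites after three days, using amplicons that avoid the repeat. Single nicks leave few indels. Replace guides that edit poorly.

Choose one guide cutting about 15 bp from the tract, piloting both sides if possible. Precomplex 120 pmol of Cas9 with 230 pmol of guide and electroporate two million cells, without donor or selection. Pick 200 to 300 colonies at day ten, plus mock subclones, and screen by PCR. Confirm gains by long reads and check both flanks. Expect small cut-site indels, so keep cut but unexpanded siblings as controls.

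If that fails, nicks at other positions remain possible. I'd try sites within roughly 20 to 50 bp, covering both strands on each side. D10A nicks the strand paired with the guide and H840A nicks the other, so swapping enzymes tests strand. Targeting in a longer allele is another fallback, if the vector holds its repeat.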